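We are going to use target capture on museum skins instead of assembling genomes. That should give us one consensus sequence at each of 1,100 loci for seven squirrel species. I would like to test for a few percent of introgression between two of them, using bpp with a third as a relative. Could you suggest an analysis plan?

Go beyond that trio. Capture still leaves you with one sequence per species, and with such data a decisive verdict on weak gene flow can hinge on which species and other events enter the model. The demonstrated case is one event in Drosophila coding sequences, but treat your skins with the same care.

Keeping the priors and focal lineages fixed, analyse three, about five and all seven squirrels. Run the bigger sets with other major exchanges included and omitted. Publish the introgression if support persists everywhere. If the runs disagree, call it unresolved.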